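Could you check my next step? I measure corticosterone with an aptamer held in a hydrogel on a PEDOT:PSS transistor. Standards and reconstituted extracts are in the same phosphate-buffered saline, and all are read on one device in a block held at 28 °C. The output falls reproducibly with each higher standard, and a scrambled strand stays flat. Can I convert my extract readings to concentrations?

Yes, use your standard curve. With a neutral target, these sensors report the aptamer's change of shape, so a response can vanish or reverse if you calibrate at one temperature and measure at another. Your standards and extracts share a 28 °C block, so you already have the sign and calibration that apply.

Fit the signed output change S against concentration c as S = Smax·c/(K + c), with Smax negative. Then calculate c = K·S/(Smax − S) for each extract, diluting and rereading any that lie near saturation.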